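Dear student,

To learn how much polymer coats a carbon nanotube, chemists heat the sample in oxygen and record the weight lost. With polyamine coatings, the tubes probably burn early as well, so the answer comes out high even after subtracting bare tubes.

To follow bacteria eating benzene, microbiologists may track the nitrite that they release. In heavily diluted cultures, nitrite appears before any benzene goes, probably because other residents are consuming vitamins. Each method gives one source credit for the work of several.

Now to your project.

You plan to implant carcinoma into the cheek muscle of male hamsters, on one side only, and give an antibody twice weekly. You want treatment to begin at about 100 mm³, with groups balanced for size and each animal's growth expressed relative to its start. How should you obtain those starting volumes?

Calipers would grip muscle along with tumor, adding it in like the burning tubes or the early nitrite. You could be balancing groups mostly on normal tissue.

In mice, a cheek reading of 100 mm³ can reflect next to no tumor, however carefully blinded and repeated. I suspect the same in hamsters, and blind measurements of unimplanted cheeks should help tell you. Plan on CT with automated comparison of the two sides, checking overlays and repeat scans in this species. Use those volumes for entry, balancing and growth ratios. Should scanning prove impossible, randomize everyone on a fixed day and give up the ratios.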